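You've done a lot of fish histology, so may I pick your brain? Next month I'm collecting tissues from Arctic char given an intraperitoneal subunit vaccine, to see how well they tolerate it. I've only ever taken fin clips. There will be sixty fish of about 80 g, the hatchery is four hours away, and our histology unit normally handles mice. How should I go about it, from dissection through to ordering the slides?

Fix everything at the hatchery in 10% neutral buffered formalin, because fish tissues deteriorate within minutes. Fast the fish for a day, then kill them individually by anaesthetic overdose, including saline controls. Record weight, length and any distension, open the flank away from the injection site, photograph, and score adhesions on the Speilberg scale. Note fluid and grade pigment separately (0 to 3), since a low Speilberg score excludes neither.

Even from fish that look normal, take injection-site body wall with underlying fat, pyloric caeca with attached fat and pancreas, liver, spleen, heart, and head and trunk kidney (the dark strip under the spine). Keep slices under 5 mm thick, in ten volumes of fixative. Sixty prefilled 100 ml pots should do, with pencil labels inside. Use gloves, eye protection and good ventilation, and practise on a few spare fish first.

Transport at ambient temperature without freezing, fix for 24 to 48 hours, then transfer to 70% ethanol.

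The unit's mouse paraffin schedule should work. Ask for 3 to 4 µm H&E sections, with soft organs sharing one or two blocks and body wall decalcified separately, since scales and ribs tear sections. Consider Martius scarlet blue on a subset to check for fibrin in vessels, including controls, which can have some too. Have two fish processed before committing the rest, and get the slides read blind by someone who knows fish, as nucleated red cells and pigmented, blood-forming kidney are normal.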